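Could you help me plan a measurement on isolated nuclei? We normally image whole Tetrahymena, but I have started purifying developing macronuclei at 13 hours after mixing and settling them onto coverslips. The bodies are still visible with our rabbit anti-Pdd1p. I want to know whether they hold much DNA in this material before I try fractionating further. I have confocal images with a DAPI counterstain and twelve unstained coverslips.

Use the spare coverslips for a mouse antibody that binds double-stranded DNA regardless of sequence. Even in whole cells these bodies are DAPI-dim, although an anti-DNA antibody stains them intensely. They probably concentrate DNA, so DAPI could persuade you that isolation had emptied perfectly good bodies. The reason is unknown, and any replacement dye would need checking against the antibody.

1. Co-stain with your rabbit anti-Pdd1p and DAPI, including whole cells as a reference, because isolation could alter the staining.
2. Adjust permeabilization and antibody dilution until contrast is stable. Bright rims alone may mean incomplete penetration.
3. Trace bodies from Pdd1p in single sections. For each DNA label, divide the background-subtracted body mean by the background-subtracted nucleoplasm mean. Preserved bodies should exceed 1 with the antibody and fall below 1 with DAPI.
4. Check that the signal survives RNase but disappears with DNase or omission of the anti-DNA antibody.
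5. Run FISH for a repeated eliminated element, followed by Pdd1p staining, to confirm that this DNA remains inside.

Treat the ratios as relative staining, since only qualitative imaging supports the approach.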